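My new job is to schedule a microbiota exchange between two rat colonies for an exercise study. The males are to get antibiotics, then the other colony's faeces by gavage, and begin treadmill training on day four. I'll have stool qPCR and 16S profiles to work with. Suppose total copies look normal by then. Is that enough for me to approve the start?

Total copies come from any bacteria present, including regrowing natives, so they can't show me engraftment. In female Jackson mice, load returns a day after gavage, yet Taconic-like stool takes about a week. Co-housing gets there in a day.

Those are mouse timings, so my rats need a four-week pilot. I'll cover both directions, since gavage can fail one way and I can't presume co-housing would mend it. We aren't rushed, so I'll allow a week at minimum and approve training once variants, compared with both untreated colonies, show donor-like stool.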